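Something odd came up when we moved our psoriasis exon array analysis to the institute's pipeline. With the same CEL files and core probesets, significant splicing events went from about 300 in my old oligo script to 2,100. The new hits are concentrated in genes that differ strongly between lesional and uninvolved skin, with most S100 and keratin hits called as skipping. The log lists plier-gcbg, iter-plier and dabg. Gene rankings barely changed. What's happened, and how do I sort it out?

My best bet is that gene expression changes are leaking into the splicing index. Your oligo script presumably used RMA, whereas the pipeline uses PLIER with GC background subtraction for exons and iterPLIER for genes. IterPLIER tends to give larger fold changes than PLIER does for the exons, probably because it favors bright probesets. Subtracting the gene change then overcorrects, so exons look skipped in induced genes and included in repressed ones. Stricter p-values and expression filters won't cure this. Weak, saturated or cross-hybridizing exons also fail to keep up, and S100s and keratins are prime candidates, being abundant and having close relatives. Gene rankings survive because the size of the changes shifts more than their order.

The quickest check is to plot splicing index against gene log fold change for both analyses. The correlation should be near zero, so a negative slope in the new one supports this explanation. Also count skipped and included calls separately for induced and repressed genes. A split near 90:10 that reverses with gene direction suggests an artifact. Then plot probeset intensities along S100A7 and KRT16. A flagged exon that stays near the ceiling suggests saturation, while one near the floor suggests background. Real skipping should affect a plausible alternative exon that is well within the measurable range.

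Also check whether DABG was used to filter or merely calculated, since genes that are off in uninvolved skin produce false hits. PLIER is unstable near zero too, so confirm that an offset, usually 16, was added before taking logs. Finally, compare the FDR cutoffs and patient pairing.

I would rerun with rma-sketch at both levels, changing nothing else except dropping the offset and log step, as RMA output is already log2. If the slope flattens and the count falls towards 300, summarization is the cause. Keep probesets with DABG p below 0.05 in at least half of one group, require the gene to be expressed in both groups, and remove cross-hybridizing probesets. Test with limma's diffSplice, including patient in the design, and inspect hits in genes changing more than about threefold individually.

If the pipeline can't be changed, use your oligo analysis with those filters. RMA avoids this bias, but its individual calls can still be wrong. Before trusting either list, run RT-PCR with flanking primers on about five shared hits and five new ones.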